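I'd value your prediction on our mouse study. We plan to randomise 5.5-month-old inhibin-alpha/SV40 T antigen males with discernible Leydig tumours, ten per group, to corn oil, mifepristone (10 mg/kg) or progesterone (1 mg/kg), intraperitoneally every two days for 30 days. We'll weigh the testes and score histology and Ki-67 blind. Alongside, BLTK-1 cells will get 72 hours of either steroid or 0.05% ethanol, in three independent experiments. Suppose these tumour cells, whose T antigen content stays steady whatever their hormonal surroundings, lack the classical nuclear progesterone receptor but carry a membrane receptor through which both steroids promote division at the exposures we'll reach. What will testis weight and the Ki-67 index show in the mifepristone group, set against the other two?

I picture a tumour cell receiving a pulse of mifepristone every second day. It has no nuclear progesterone receptor for the drug to antagonise, so what it experiences is a membrane signal to divide, much as it would with progesterone. Its T antigen stays steady, so hormonal feedback cannot remove that underlying drive.

I wonder whether the signal fades between injections, leaving the cell quiet at harvest. To erase the difference, stimulated cells would have to leave the cycle before collection. But Ki-67 marks most of the cycle, oil prolongs delivery, and weight integrates a month of growth, so collection within a day or two of the last dose should preserve it.

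Mifepristone also blocks glucocorticoid receptors, but that would have to inhibit growth strongly to cancel the stimulation you specify, and I see no reason to expect that here.

I predict heavier testes and a higher Ki-67 index with mifepristone than with corn oil, with values broadly resembling the progesterone group. The information given does not establish which steroid will have the larger effect. BLTK-1 cells should likewise proliferate more with either steroid than with ethanol.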